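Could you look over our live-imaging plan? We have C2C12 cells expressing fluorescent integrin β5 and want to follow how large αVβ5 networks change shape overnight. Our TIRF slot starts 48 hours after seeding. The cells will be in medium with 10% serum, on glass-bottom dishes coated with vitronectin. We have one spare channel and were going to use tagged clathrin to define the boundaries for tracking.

Replace the vitronectin with fibrillar collagen I. It yields networks in one to three days, while your present dishes would probably show mainly focal adhesions at 48 hours and large networks only near day ten.

Keep everything cold as you blend eight parts rat-tail collagen I at 3–4 mg/mL with one part 10× DMEM and one part 10× reconstitution buffer (final 26 mM bicarbonate, 20 mM HEPES, pH about 7.4). Clear it at 9,000 g for 3 minutes at 4 °C. Apply the thinnest film you can, or the cells will sit beyond TIRF range. Allow 5 minutes on ice, then 30 minutes at 37 °C under 5% CO₂, and add cells before it dries.

Give the spare channel to stonin1 and track where it overlaps β5. This excludes focal adhesions and captures the clathrin-free majority of each network. Assess plaques separately in fixed dishes.

The timings come from example images, so before your slot, count cells with networks on each coating after one, two and three days.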